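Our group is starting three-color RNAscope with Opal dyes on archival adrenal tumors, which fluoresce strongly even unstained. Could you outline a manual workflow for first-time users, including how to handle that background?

I'd use the Multiplex Fluorescent v2 kit and pilot photobleaching and quenching for the background, probably lipofuscin. Bleach after amplification, since bleaching before hybridization weakens signal and bleaching last can destroy dyes.

- Bake 5 µm sections (60°C, one hour), dewax and apply kit peroxide for 10 minutes.
- Retrieve for 15 minutes near boiling, then apply Protease Plus (40°C, 30 minutes).
- Hybridize (40°C, two hours), optionally pausing overnight in 5x SSC.
- Run AMP 1 to 3 and rinse in PBS. Bleach on a white lightbox for 30 minutes in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS. Rinse thoroughly in sterile water, then wash buffer.
- Run each channel's HRP, Opal (1:1500) and blocker. Choose 570, 620 and 690 if your filters separate them, or reserve 520 for your strongest target.
- Apply DAPI, then TrueBlack if needed (1:20 in 70% ethanol, 30 seconds). Rinse in detergent-free PBS and mount in ProLong Gold.

Pilot positive control, dapB and unstained sections, with and without each treatment, shortening the bleach if counts fall. If background persists, try spectral unmixing.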